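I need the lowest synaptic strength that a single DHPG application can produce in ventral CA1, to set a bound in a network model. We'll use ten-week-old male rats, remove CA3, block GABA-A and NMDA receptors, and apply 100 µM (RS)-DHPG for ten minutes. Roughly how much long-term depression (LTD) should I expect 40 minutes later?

Your model needs an extreme, while your protocol supplies the response to an ordinary stimulus. Those coincide only when a stronger stimulus would do nothing more. Otherwise, the experimenter's choice of dose gets recorded as a property of the tissue.

Expect the response to fall by roughly half, or somewhat more depending on how you cut. That looks impressive enough to pass for a floor, but ventral synapses can probably lose around nine tenths. Your model would forbid depression that real slices can reach. These sizes rest on limited evidence, so treat them as guides.

The customary 100 µM is only a little above the ventral EC50 for LTD, about 70 µM, and is below the dorsal one of about 120 µM. Why LTD needs more drug than receptor assays do is unresolved. If you can afford only one concentration, use 1 mM, checking that fibre volleys are stable and that combined mGlu1 and mGlu5 antagonists block the effect. Better, run vehicle, 10, 30, 100, 300 and 1,000 µM in separate slices, adding 3 mM if you extend to dorsal tissue. Take your bound from the fitted plateau, provided the two highest doses give similar LTD.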